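How can a search find things that aren't there?

Crystallographers detect small molecules bound to a protein by seeking density that departs from the average of many crystals. Floppy protein loops also vary between crystals, and can swamp the search with false hits. Any search for departures can collect ordinary variation, which is why solvent-only crystals make a useful control.

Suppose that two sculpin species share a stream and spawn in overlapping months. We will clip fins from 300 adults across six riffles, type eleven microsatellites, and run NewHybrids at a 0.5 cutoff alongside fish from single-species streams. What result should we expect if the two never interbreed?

This survey also treats every unusual observation as an event, so background variation can enter the tally.

| Crystal screen | Fish survey |
|---|---|
| Nothing bound | Pure fish |
| Variable loops | Chance combinations of shared alleles |
| False hit | False hybrid |
| Solvent-only crystals | Simulated pure fish |

The count may therefore exceed zero, suggesting a hybrid zone where none exists.

In mammals, NewHybrids can mislabel about a tenth of pure individuals with a panel this small. That would mean 30 fish, although the sculpin rate must be measured. Simulate pure genotypes from the references, analyse them identically, and multiply the fraction miscalled by 300 to get your expectation. Doubt that any hybrids exist until the calls clearly exceed it, persist in Structure at K = 2 and in subsets, and ideally hold up with thousands of SNPs.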